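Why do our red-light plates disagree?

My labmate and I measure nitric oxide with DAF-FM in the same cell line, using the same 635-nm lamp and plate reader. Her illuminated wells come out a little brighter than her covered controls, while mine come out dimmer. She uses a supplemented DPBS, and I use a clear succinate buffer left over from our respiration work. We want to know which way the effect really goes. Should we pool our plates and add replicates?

Best answer: Keep them separate, because both directions could be real. The substrate present during exposure can set the sign of the response. Pyruvate can put the signal roughly 15% above sham, succinate can put it roughly a fifth below, and omitting fuel can leave no effect. Pooling would average away that difference, and extra replicates would not restore it.

Check what her supplement contains, then share one plate. Use DPBS with 8 mM sodium pyruvate, with 8 mM succinate, and with neither, adding her recipe if it differs. Give every buffer illuminated and foil-covered wells, with identical dye loading and light settings. Read straight afterward and over several hours, and compute 100 × (exposed − sham)/sham within each buffer. Show raw fluorescence too, as succinate can greatly lower the baseline and inflate percentages. Verify the signal with a nitric oxide scavenger and illuminated cell-free dye.

This pattern has narrow support, from a single retinal line, so let your shared plate decide. Use pyruvate as the default, and name the fuel whenever you report a direction.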